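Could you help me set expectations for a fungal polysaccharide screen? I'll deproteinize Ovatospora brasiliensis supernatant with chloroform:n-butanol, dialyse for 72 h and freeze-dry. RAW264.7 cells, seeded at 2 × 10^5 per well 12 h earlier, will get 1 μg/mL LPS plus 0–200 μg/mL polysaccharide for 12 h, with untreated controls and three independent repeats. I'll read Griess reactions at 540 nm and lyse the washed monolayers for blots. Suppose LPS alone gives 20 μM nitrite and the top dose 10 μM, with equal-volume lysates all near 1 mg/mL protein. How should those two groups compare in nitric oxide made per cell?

We need both the nitrite made and the number of cells making it. Assuming roughly 0.5 mL per well, 20 and 10 μM correspond to 10 and 5 nmol. With some growth after seeding, we might have 3 × 10^5 cells, giving roughly 3 and 1.5 fmol per cell per hour. That is plausible for activated RAW264.7 cells, although most of it will come late, since iNOS takes several hours to appear.

Could the preparation simply be killing cells? To explain the whole drop, we would need to lose about half the producing cells early, or more than half later. Dead macrophages largely detach or leak their protein, so the washed monolayers should then give around 0.5 mg/mL against 1 mg/mL. They all give about 1 mg/mL in equal volumes. Adhering polysaccharide is unlikely to fill that gap: we add only about 100 μg, mostly carbohydrate that washes away, against perhaps 50 to 100 μg of cell protein. Dialysis and freeze-drying should also leave negligible solvent. Even an unnoticed 10% cell loss would only move our ratio from 0.50 to 0.56.

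Does anything run out or saturate? The medium holds roughly 400 μM arginine or more, while NO synthesis consumes a few tens of micromolar, even allowing for nitrate. Both readings also sit comfortably within the usual linear Griess range. Nitrite captures only part of the NO, but that fraction should be similar in the same medium over the same time.

We should therefore expect the top-dose cells to have made about half as much nitric oxide per cell as those given LPS alone, with cell loss an unlikely explanation. Subtracting an untreated baseline of, say, 1 to 2 μM would put inhibition of the LPS-induced portion at roughly 55%.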